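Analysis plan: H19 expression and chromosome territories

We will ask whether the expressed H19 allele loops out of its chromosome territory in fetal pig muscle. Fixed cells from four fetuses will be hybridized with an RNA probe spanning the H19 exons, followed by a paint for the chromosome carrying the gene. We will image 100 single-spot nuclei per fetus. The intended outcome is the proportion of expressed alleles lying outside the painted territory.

An RNA spot outside the paint will not count as a looped-out allele. With this probe and tissue, about three quarters of single spots lie away from both H19 loci, some by over 2 µm, which could mimic looping.

We will add an H19 DNA probe and first test RNA tags by sequential RNA–DNA FISH in 50–100 nuclei each. MEG3, which remains at its locus here, will be the reference. A control slide will receive 200 µg/ml RNase for 1 h at 37 °C before hybridization. A spot will count as adjoining when its centre is within 1 µm of an allele's centre in 3D. A tag must be RNase-sensitive and adjoin about as often as MEG3.

We think the distant spots are probably H19 RNA that has accumulated after leaving the gene, but their survival after RNase would turn us towards off-target signal. We will try an intron-only probe, abandoning it if many of its spots are also distant.

Looping will be scored from the DNA of alleles identified by a passing tag. If none passes, we will report only RNA position relative to the territory.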